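A pharmacologist would naturally assume that equal doses make a fair contest. Yet I read that in brain-injured newborn mice, a dose that suits exendin-4 can make its relative semaglutide look worthless, probably because low blood sugar cancels the benefit. A fair test would also try less semaglutide, with and without glucose.

Likewise, screening fungal glutathione transferases only with their usual partner, glutathione, loses usable enzymes. It speeds up some but silences others, probably by competing with the test substrate. In both fields, uniform treatment penalizes whichever candidate needs something different.

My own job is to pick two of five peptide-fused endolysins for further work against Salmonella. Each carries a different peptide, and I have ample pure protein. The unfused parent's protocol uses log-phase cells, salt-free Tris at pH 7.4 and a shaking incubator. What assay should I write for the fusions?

Borrowing that buffer would impose one setting on unlike candidates, just as the matched dose and added glutathione do, and my best enzyme might finish last. For unknown reasons, a fusion can show no killing on plates from that Tris, yet work in HEPES at the same pH or in slightly more alkaline Tris. Whether mine do needs testing.

I'll cross the two buffers, at 20 mM, with pH 7.4 and 8.0, and count survivors after 0, 1, 3, 6 and 12 hours at 37°C. Each count gets an enzyme-free control matched for buffer, pH and time. Before choosing my two, I'll require any rescue to reach one log in three independent cultures.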